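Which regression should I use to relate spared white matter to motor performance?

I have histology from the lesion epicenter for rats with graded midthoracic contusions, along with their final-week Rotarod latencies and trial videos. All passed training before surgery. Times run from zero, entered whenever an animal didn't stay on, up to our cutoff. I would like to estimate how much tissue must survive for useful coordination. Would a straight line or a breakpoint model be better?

Best answer: Sort out the zeros before fitting either. Injured rats frequently decline the task despite training, and a capable refuser scored zero can flatten your curve or shift its breakpoint.

Write down a rule first: an attempt requires forepaw grip plus effort to hold on. It is unvalidated, so have two raters, blind to histology, apply it to every video. Failed attempts keep their zeros, while refusals become missing. Fit each rat's mean over attempts. Because refusal might track damage, plot it against sparing, refit with refusals at zero, and report both thresholds.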